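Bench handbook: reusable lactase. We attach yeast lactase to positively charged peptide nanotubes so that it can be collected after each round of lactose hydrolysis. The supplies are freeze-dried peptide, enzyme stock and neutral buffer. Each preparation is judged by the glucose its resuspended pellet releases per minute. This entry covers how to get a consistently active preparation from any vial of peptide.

1. Assay lactase alone, with freshly dissolved peptide, and with isolated tubes, matching peptide concentrations. Unassembled peptide can inhibit enzymes that tolerate finished tubes, but this is established for RubisCO, so check lactase.
2. If it inhibits, grow tubes without enzyme for three days at room temperature. Mixing everything together makes activity depend on how much peptide assembled during storage.
3. Spin at about 400,000 g for one hour at 4 °C and discard the supernatant, which holds leftover monomer.
4. Resuspend in fresh buffer before adding lactase, since surface binding needs no entrapment.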